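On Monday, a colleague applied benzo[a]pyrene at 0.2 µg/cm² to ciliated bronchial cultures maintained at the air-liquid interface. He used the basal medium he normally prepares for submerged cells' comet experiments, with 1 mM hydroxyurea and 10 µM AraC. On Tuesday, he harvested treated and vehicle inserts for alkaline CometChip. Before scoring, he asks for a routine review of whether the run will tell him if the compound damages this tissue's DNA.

A negative answer from this run would be unconvincing, chiefly because of the inhibitors. They are needed to keep excision repair breaks open, yet a mixture that submerged cells tolerate produces damage in differentiated vehicle controls. A real response can disappear against that background. Slow cell division is no reason to add more.

He should repeat with 0.25 mM hydroxyurea and 2.5 µM AraC as the leading candidate. Alongside it belong 0, 0.125, 0.5 and 1 mM hydroxyurea, with AraC scaled proportionally, all present underneath the inserts for 24 hours.

His benzo[a]pyrene dose may also be too small to register. Each inhibitor condition should receive either vehicle or about 0.57 µg/cm², applied after mucus removal.

From median tail DNA per insert, he should choose a condition with a distinct treatment effect and controls near 20%, rejecting any above 30%. Barrier resistance and lactate dehydrogenase release should show no toxicity. The recommended amounts have not been widely tested, so this repeat also checks that they suit his donor.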